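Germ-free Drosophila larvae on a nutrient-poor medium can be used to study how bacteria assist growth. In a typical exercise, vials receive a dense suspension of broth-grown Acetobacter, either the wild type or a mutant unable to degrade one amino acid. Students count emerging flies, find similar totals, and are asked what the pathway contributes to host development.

Similar totals leave the question open, because a dense inoculum may bring enough ready-made nutrients to cover the defect, however precisely flies are counted. Repeat the comparison with washed cells at both the original dose and about 10³ CFU/mL, raising the latter only until the wild type reliably supports development. Sparse bacteria must build themselves from the medium. Measure viable counts in food and larvae: fewer flies despite normal counts suggest a metabolic role, whereas reduced counts may mean poor growth or colonisation. The evidence comes from mosquitoes, so treat this as a test in flies.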